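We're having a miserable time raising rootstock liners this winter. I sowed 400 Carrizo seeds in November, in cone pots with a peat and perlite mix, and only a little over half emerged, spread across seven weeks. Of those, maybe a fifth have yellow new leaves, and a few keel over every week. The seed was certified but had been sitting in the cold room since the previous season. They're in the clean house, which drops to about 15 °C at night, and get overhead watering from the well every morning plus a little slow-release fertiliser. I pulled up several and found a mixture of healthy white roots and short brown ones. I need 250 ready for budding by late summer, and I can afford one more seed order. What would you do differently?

I'd order fresh seed now, germinate it with bottom heat and stop watering by the calendar. Cold mix best explains the slow emergence, probably helped by ageing seed, while brown roots and collapsing seedlings suggest Pythium, Phytophthora or Rhizoctonia in wet pots.

Buy 400 to 500 seeds from the current harvest and ask for a recent germination figure. Soak them overnight in aerated water and sow about 1 cm deep in fresh mix and new or bleached cones, away from the old batch. Hold the mix at 27 to 30 °C with the thermostat probe inside a cone, since mats heat racked cones poorly. Most should emerge in two to four weeks. Carefully peeling the seed coats speeds things up.

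For the survivors, discard any with rotten roots or stems, keep the racks off the floor and aim for nights near 20 °C, using a heated plastic tent if necessary. Water only when the cones feel light. Send a few freshly failing seedlings to a diagnostic lab before drenching, because mefenoxam works on Pythium and Phytophthora but misses Rhizoctonia.

The yellow new leaves probably reflect poor iron uptake, to which Carrizo is prone. Unpot a few yellow plants. Brown roots point to rot, while white ones suggest cold or alkaline well water, so test water alkalinity and mix pH. If the mix is above 6.5, acidify the water to about pH 6 and drench with iron EDDHA at the label rate. Once they are growing, feed weekly with a complete fertiliser at 100 to 150 ppm nitrogen.

Count on perhaps 150 from the first batch after removing off-types, leaving 100 to come from the second. Those will be tight for late summer, so bud the older plants first and chip bud the younger ones at 4 to 5 mm. If they are lagging in May, reserve certified liners to cover the gap.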